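Transect surveys estimate fish abundance from sightings along a route. Observers may log a loose patch of schools as several sightings when it is close, but as one when it is distant. Sightings then dwindle without any loss of fish. Counts are comparable only if individuals are bundled alike.

**Exercise**

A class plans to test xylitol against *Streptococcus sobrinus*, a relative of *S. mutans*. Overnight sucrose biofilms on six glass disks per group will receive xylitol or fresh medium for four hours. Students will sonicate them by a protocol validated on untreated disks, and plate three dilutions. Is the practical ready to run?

**Solution**

A colony corresponds to a sighting, since it scores once however many cells founded it. Treatment, like distance, might change the bundling. If it does, students would credit xylitol with killing cells that are merely stuck together. These bundles would be physical, so they must be separated at the bench.

In *S. mutans*, xylitol can make established biofilms withstand sonication within four hours, probably through a lectin linking cells to matrix. In *S. sobrinus* this is only a suspicion, so the practical needs a pilot. Give both groups 4, 8, 12 and 16 ten-second cycles. In three fields per sample, measure the fraction of cell area in objects larger than a pair. Set the class protocol at the shortest duration that disperses the tougher group, confirming that control viability holds.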